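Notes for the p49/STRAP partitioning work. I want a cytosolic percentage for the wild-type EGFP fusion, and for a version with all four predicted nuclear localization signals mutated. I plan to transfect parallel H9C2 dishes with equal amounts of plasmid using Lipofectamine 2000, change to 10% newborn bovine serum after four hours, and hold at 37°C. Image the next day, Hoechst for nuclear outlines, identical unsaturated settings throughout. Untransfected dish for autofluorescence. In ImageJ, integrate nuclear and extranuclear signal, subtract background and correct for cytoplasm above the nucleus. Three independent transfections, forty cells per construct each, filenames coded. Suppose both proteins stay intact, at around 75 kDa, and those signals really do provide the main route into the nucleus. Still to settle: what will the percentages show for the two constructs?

The mutant should show a clearly higher cytosolic percentage than the wild type. Wild-type signal should concentrate in the nucleus, while most mutant signal should lie outside it. The exact values will have to come from the images.

Both proteins are made in the cytoplasm, and only the wild type retains the main route in. Could the mutant leak in overnight and close the gap? At 75 kDa, passive entry is slow, and neither leakage nor entry during mitosis would concentrate it in the nucleus without strong retention there. Even at equal concentrations, the larger cytoplasm would hold most of the signal. Some nuclear fluorescence is therefore expected, but it should leave the difference intact.

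The wild-type percentage will be above zero, because faint signal integrated over a large cytoplasm adds up. Calculating percentages per cell largely cancels differences in expression. Report 100 × corrected extranuclear signal / total signal, average the forty cells per construct within each transfection, and compare the three pairs of means.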